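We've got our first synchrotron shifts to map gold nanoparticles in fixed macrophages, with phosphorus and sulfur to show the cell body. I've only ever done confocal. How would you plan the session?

I'd take coarse overviews with 2 to 5 µm steps, then map selected cells at about 0.5 µm and 50 to 100 ms per pixel. Unlike confocal, this is slow and gives a projection: a 30 µm square takes three to six minutes plus overhead, and proving internalisation needs tilting or tomography.

Ask for about 13 keV, above gold's L3 edge, and helium or vacuum for phosphorus and sulfur. Fit full spectra, because gold overlaps both, as well as zinc. If the outline needs a separate scan near 5 keV, run it last, since it can shrink even fixed, dried cells. This may not happen on every setup, so compare photographs before and after.

Bring cells on silicon nitride windows, rinsed in ammonium acetate, dried and photographed for navigation. Pack spares, and confirm holder compatibility with your beamline scientist.

Start with a thin-film standard, a heavily loaded sample and an untreated control, then aim for ten to twenty cells per condition across independent preparations.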